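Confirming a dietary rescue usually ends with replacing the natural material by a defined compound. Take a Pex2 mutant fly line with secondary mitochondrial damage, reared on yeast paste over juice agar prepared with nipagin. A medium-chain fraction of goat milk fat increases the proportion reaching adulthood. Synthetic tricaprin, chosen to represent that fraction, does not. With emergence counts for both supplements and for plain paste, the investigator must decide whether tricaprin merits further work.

Examine the medium before abandoning or reformulating the compound. Nipagin is an antifungal that can damage mitochondria. Added to mild toxicity from a synthetic fat, it may produce a false negative while the natural fraction still rescues. An ingredient shared by all groups does not cancel out when it interacts with one treatment.

1. Prepare fresh agar with and without nipagin.
2. On each, test plain paste, tricaprin and the milk fraction, with dose and delivery unchanged.
3. Include mutants and healthy larvae, the latter to expose adverse effects. Allow at least five plates of 25 first instars per condition, and monitor microbes.
4. Find each supplement's survival gain over plain paste on the same agar.
5. Estimate masking as the gain without nipagin minus the gain with it, using variation between plates for the confidence interval.

A gain without nipagin establishes sufficiency under those conditions, although tricaprin may explain only part of the fraction's effect. Persistent failure directs attention to purity, dose, uptake and combinations. This precaution rests on one fly mutant, and impurities or microbes could contribute to the effect.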